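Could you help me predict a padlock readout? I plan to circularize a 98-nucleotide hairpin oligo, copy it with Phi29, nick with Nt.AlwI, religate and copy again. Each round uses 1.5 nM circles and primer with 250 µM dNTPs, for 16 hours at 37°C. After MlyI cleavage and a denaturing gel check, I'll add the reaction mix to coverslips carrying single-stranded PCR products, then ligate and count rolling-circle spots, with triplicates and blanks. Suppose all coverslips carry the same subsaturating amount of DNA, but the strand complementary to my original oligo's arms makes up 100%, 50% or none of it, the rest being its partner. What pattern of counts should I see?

Counts should be highest on the 100% coverslips, roughly half as high at 50%, and near blank with the partner strand alone.

Each rolling-circle round reverses polarity, so two rounds return the sequence of your original oligo. MlyI releases a 5′-phosphorylated padlock whose arms meet for ligation only on their complementary strand. With subsaturating DNA and excess probe, spot number follows the amount of that strand.

Since the mix is unpurified, could the opposite-polarity circles that templated round two light up the partner strand? They would need to remain intact and free to hybridize in appreciable numbers. They enter at only 1.5 nM, whereas your dNTPs can support several micromolar of 98-mer. Even a modest yield gives a roughly hundredfold or greater excess of product, which is complementary to those circles and will tie them up in solution, far outcompeting the sparse surface DNA. Any contribution should be too small to alter the pattern, so expect blank-subtracted counts of about 1 : 0.5 : 0.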